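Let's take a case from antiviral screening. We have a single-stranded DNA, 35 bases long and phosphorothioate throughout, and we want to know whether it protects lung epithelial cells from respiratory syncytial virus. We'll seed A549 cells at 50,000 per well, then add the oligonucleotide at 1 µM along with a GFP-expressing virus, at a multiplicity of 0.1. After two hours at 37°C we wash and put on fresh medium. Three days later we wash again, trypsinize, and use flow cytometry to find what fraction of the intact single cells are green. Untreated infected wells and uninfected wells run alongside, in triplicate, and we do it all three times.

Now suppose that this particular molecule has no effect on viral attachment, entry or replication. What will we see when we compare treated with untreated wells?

I start with what the cytometer registers, which is GFP made inside cells that survive washing and trypsinisation and pass as intact singlets. For the green fraction to change without an antiviral effect, the oligonucleotide would have to alter the fluorescence or change which cells get counted.

An unlabelled DNA has no green fluorescence and doesn't absorb at the excitation wavelength, so I see no optical route. Phosphorothioates do stick to proteins, and a polyanion present with the inoculum could bind the virus or its receptors. But that would be a real effect on attachment or entry, which we have supposed away.

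Could it change the population instead? Some oligonucleotide will remain in the cells after washing, and phosphorothioates can be toxic. To shift the fraction appreciably, though, it would need to kill or detach infected cells selectively, or alter growth enough to change viral spread. Two hours at 1 µM without transfection reagent is a mild exposure for A549 cells, so I think either is unlikely. Similar cell recovery between the wells would confirm that.

I also wonder about the infected cells that never reach the gate. This virus fuses cells and eventually detaches them, so washing and singlet gating will lose some of the most heavily infected material. The reading can therefore understate the true extent of infection. With the infection proceeding identically, however, those losses should be the same in both sets of wells and cannot produce a treatment difference.

So I expect treated and untreated wells to show essentially the same percentage of green cells, with treated values near 100% of the infected control and uninfected wells at background. The shared percentage will probably be well above the roughly 10% implied by the inoculum, because three days allows further rounds of infection. An inactive molecule should look inactive in this assay.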